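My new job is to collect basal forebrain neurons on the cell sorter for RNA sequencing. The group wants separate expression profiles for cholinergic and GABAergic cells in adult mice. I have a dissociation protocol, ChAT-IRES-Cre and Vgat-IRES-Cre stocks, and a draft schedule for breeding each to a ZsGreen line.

The sorter cannot tell when a cell made Cre. A cross retains even developmental labeling, so the Vgat cross could send most cholinergic neurons into my GABAergic tube. Instead, I will inject adult Vgat mice with Cre-dependent fluorophore AAV, starting with the 30 nl and four-week wait used for patching, and check yield and Vgat in situ signal. For ChAT, breeding is generally as selective as injecting. Experience varies across colonies and individuals, though, so either route needs sections showing ChAT staining in at least 95% of labeled cells.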